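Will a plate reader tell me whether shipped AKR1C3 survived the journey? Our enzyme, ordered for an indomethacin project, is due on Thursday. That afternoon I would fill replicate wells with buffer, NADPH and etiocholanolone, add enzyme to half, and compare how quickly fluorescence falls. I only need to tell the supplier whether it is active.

Fluorescence falls as AKR1C3 spends NADPH to reduce the steroid, and the enzyme-free wells show the background loss. That comparison breaks down in indomethacin titrations of this reaction, where some blanks fade faster than the enzyme wells, particularly at high doses, and potency has to come from measuring product.

Thursday's wells contain no inhibitor, and fluorescence works for confirming this enzyme's uninhibited activity. Run your plate as planned, subtract the mean blank rate of loss from the mean reaction rate, and report the enzyme as active if the difference clearly exceeds replicate scatter.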